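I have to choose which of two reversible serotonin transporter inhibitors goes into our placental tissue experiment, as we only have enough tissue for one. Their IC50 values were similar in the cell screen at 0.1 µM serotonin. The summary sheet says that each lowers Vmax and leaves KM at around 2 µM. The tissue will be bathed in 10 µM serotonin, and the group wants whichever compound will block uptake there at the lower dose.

I can't call this a tie from the screen. At 0.1 µM, most transporters are idle and face outward. At 10 µM, they are mostly cycling and linger facing inward while awaiting the slow potassium-bound return. If one compound favors that state, its IC50 could drop around threefold while the other's stays put. The matching fall in KM could easily have vanished into the fitting error. Very few compounds underpin that size estimate, so I won't apply it as a correction.

Before using any tissue, I'll titrate both compounds fully in cells at 0.1, 2 and 10 µM serotonin on the same day. Every well gets the same preincubation and an uptake time in the linear range. For each compound, I'll divide the IC50 at 0.1 µM by the IC50 at 10 µM and attach a confidence interval. An interval wholly above 1 means that potency grows with substrate.

My recommendation will rest on the IC50 values at 10 µM. If those are indistinguishable, I can choose on solubility and supply.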